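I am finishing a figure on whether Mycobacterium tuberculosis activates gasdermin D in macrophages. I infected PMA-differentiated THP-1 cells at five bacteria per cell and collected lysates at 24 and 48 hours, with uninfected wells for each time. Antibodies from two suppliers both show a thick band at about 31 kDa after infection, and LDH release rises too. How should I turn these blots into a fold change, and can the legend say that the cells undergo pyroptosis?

Rerun the lysates with a reference lane before calculating anything. Your thick band may be two fragments, because mycobacteria-infected THP-1 cells can produce a 30–32 kDa pair in which only the upper matches the pore-forming fragment. Both can react with both antibodies. If they are equally intense, one box around them gives twice the correct signal.

1. Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, followed by 20 µM nigericin for 30 minutes. This lysate shows where the canonical fragment runs.

2. Load it on the same 12% Bis-Tris gel as your infected and uninfected samples, using 20 µg per lane. Run until bands 1–2 kDa apart separate, and keep exposures short.

3. Find the band that co-migrates with the reference. This is the decisive step, so do not simply pick the upper one. If you are unsure, run a mixture of sample and reference and see which band strengthens.

4. For that band alone, calculate fold change as infected band/actin divided by time-matched uninfected band/actin. Where the uninfected signal is at background, give band/actin instead. Measure any second band separately and label it unassigned.

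5. Add M. smegmatis if you intend to discuss virulence, because nonpathogenic mycobacteria can produce both bands too.

6. Leave pyroptosis out of the legend until you have tested whether gasdermin D knockout or inhibition lowers LDH release. Confirm similar bacterial uptake, and check that any inhibitor still blocks LPS plus nigericin killing after 48 hours of incubation. Infected cells can cleave gasdermin D and still die without needing it.

Evidence for the pair is narrow, and the lower fragment's activity is unknown, so avoid calling it inactive. If your well-resolved rerun shows just one band, aligned with the reference, ordinary densitometry will measure cleavage adequately.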